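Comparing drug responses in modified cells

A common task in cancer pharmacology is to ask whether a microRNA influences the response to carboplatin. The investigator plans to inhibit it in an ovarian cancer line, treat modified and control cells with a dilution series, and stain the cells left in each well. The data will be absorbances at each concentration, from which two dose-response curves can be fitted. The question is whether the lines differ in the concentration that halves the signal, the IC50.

Each absorbance comes from the material present when the plate is fixed. Sulforhodamine B, for example, binds protein, so its signal reflects the balance of growth and cell loss up to that moment. An IC50 therefore belongs to a particular exposure time.

The customary 72 hours can be too short. OVCAR-3 cells with miR-200c or miR-141 inhibited appear no more resistant to carboplatin than controls at that point, yet are over ten times as resistant at 120 hours, possibly because an early stain counts cells that will later die. Their paclitaxel resistance is already visible at 72 hours, so a second drug cannot vouch for the schedule. Such masking is not established in other systems, but the extra plates are cheap enough to include there too.

1. Prepare parallel plates for 72-hour and 120-hour exposures. This choice matters more than any other.
2. Seed modified cells beside matched controls, such as empty-vector cells. In 96-well plates, 2,500 or 5,000 cells per well is an option. Confirm that untreated wells grow throughout the five days.
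3. Fix one additional plate at dosing to record the starting signal.
4. Add carboplatin, extending the series downward to capture a lower IC50 after the longer exposure.
5. Fix and stain at each endpoint, and express each line's signals relative to its own untreated wells at that time.
6. Fit the curves and calculate fold resistance as IC50(modified)/IC50(control).
7. Correct for growth using GR = 2^[log(T/T0)/log(U/T0)] − 1, where T is the treated signal, U the untreated signal and T0 the starting signal.
8. Repeat independently, and attach an exposure time and confidence interval to every ratio.

When a late separation survives in the GR curves, report resistance at that exposure. When correction removes it, suspect that the lines simply grow at different rates. When the curves coincide at both endpoints, report no detectable difference through 120 hours.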